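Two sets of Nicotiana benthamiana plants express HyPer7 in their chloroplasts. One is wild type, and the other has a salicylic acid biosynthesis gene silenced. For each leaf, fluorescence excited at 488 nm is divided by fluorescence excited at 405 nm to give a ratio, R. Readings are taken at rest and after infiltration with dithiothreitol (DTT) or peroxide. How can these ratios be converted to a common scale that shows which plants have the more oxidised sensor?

Oxidation brightens HyPer7 at 488 nm and dims it at 405 nm, so R rises from a reduced limit, Rmin, to an oxidised limit, Rmax. A leaf's position between them is

I = 100 × (R − Rmin)/(Rmax − Rmin).

This is an operational index. A true oxidised fraction would also need complete endpoints and a correction for 405 nm brightness, and neither quantity is a peroxide concentration.

In living tissue, R reflects competing oxidation and reduction. DTT supplies reductant, but it probably also provokes peroxide production. Where redox balance is altered, oxidation can win. Suppose R is 1.2 and Rmax is 2.8. A floor of 0.8 gives 20%, whereas a false floor of 1.2 gives zero for the same leaf. Each genotype's own DTT reading can thus manufacture a difference.

The procedure follows from this.

1. A floor must lie below the untreated state. Compare 10 mM DTT with mock at three minutes in every genotype, compartment and condition, and reject it unless R falls. Normal resting values cannot replace this test.
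2. Removing peroxide offers an independent floor. Co-express chloroplast-targeted ascorbate peroxidase (APX), verify it against tissue lacking the enzyme, and take Rmin from the single treatment that reproducibly lowers R most.
3. DTT can raise R even with APX present, so never combine them.
4. APX opposes peroxide, so measure Rmax without it, using 10 mM peroxide. Read at three minutes because the response fades, and establish saturation in each group across 0.1–10 mM.
5. If a genotype has no valid floor, similar maxima justify applying wild-type endpoints to everyone, with matched sensor, leaf stage and settings. Call this scale wild-type-referenced. With unequal maxima, divide R by wild-type mock instead.

Finally, resting means should lie within the limits, and genotype differences should survive in raw R. The reversal rests on narrow evidence, and DTT remains suitable wherever it matches APX.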